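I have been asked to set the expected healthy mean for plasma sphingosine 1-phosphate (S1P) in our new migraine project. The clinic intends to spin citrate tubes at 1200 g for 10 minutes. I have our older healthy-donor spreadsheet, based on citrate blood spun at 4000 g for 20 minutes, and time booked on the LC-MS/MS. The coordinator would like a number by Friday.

The natural first move is to nudge the old mean upward, since a softer spin should leave more platelets, and platelets store S1P. That works for platelet-rich plasma, such as 300 g for 15 minutes produces. But readings can bottom out at 1000–2000 g for 10 minutes and climb slightly at 2000 g or more for 20 minutes, perhaps because packed red cells release S1P. I could be adjusting in the wrong direction.

My priority is therefore to count platelets in fresh plasma made both ways. Clearance varies between labs for unknown reasons, so the settings cannot answer this. We will spin immediately at one fixed setting. If many platelets remain, I will add a spin of the separated plasma at 15,000 g for 10 minutes before freezing, and recount.

Only with removal confirmed will I predict a somewhat lower mean. Friday's number could then be 0.9 times the old one, clearly labelled as a guess.

Other labs have mixed results, so I need our own factor. I will split each donor's fresh blood between our final protocol and the old one, take ln(new/old) for each pair, average these and exponentiate. Exponentiating the confidence limits of that average gives the interval. The old mean times this factor becomes our expected mean.

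I must also confirm that both datasets treat the nominal 10% citrate dilution alike. Serum values stay out, because clotting roughly doubles S1P. For methanol precipitation, I want co-eluting deuterated S1P as the internal standard, since C17-S1P can suffer different ion suppression. Calibrators go in fatty-acid-free albumin, since methanol standards can read low.

Finally, I will check the Spearman correlation with apolipoprotein M if possible. Roughly 0.6 would suit healthy donors, while high S1P with weak correlation would suggest platelets or clotting. Hard spins barely alter that correlation, so I still need the paired concentrations.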